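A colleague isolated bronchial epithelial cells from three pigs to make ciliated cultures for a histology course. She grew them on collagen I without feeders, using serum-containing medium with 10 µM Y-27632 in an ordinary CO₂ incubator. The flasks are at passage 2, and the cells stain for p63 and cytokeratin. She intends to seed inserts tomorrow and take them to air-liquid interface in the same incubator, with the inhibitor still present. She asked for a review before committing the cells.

Her plan is sound. The point worth checking in this culture system is how long the cells have been expanded at ambient oxygen. By about passage 30, such cells still look healthy but almost always detach at air-liquid interface, which is why long expansions belong at 2% O₂ from isolation. Hers are at passage 2, when expansion oxygen matters little provided Y-27632 is present. She can use the flasks she has and proceed as follows.

1. Freeze some cells from each pig, recording the passage and culture conditions.
2. Seed the inserts at 200,000 cells/cm², which is 66,000 cells for a 0.33 cm² membrane. Keep one insert free of cells as a blank.
3. Allow two to four days for confluence, with medium on both sides.
4. Remove the upper medium and supply differentiation medium from below only. Keep Y-27632 in it, and use the usual humidified incubator at 37 °C with 5% CO₂ and ambient oxygen.
5. Follow inserts from every pig for at least three weeks. Add liquid to the upper chamber briefly for each electrical reading, and calculate resistance in Ω·cm² as (sample ohms − blank ohms) × membrane area in cm².
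6. Look for gaps, detachment or resistance returning to baseline, especially during the first 14 days. Early confluence alone does not show that a culture will last.
7. Stain separately for cilia and mucins before preparing the class slides, since a tight barrier does not establish that either is present.

If an insert fails, she should start with ordinary causes such as uneven seeding, a scratched membrane or a mistake in the medium. Nothing about this short expansion calls for a new isolation or a different incubator, and she can seed tomorrow as intended.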